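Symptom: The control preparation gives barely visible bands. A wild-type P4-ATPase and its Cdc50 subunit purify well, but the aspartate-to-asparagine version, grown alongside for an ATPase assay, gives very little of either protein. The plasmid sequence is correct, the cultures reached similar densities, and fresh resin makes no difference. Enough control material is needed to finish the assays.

Likely cause: Losing the phosphorylated aspartate can depress expression of both partners. The evidence comes from Drs2p D560N and is qualitative, so test your own pump.

Check: Blot equal amounts of total membrane protein from mutant and wild type for both subunits. If both are already scarce, adjusting the purification will not recover them.

Remedy: Change the glutamate in the actuator domain's dephosphorylation motif to glutamine instead, and confirm the yield. In Drs2p, this inactive mutant, E342Q, purifies as well as wild type. Avoid simply concentrating the weak eluate, which also concentrates contaminating ATPases.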